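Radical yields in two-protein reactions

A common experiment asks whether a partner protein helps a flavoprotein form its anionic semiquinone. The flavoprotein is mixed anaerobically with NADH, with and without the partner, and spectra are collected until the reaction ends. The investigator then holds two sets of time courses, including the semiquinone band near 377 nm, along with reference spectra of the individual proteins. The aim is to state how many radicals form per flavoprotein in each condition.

Spectral fitting can separate semiquinone formation from the opposing signals of NADH consumption and hydroquinone formation. It fails, however, if binding alters the radical's own spectrum. A partner may increase the yield while decreasing the absorbance, leaving even a flat trace. The concentration error is ΔA/(Δε × path length), so with a semiquinone-minus-oxidized Δε of 6 mM⁻¹ cm⁻¹, a loss of 0.05 over 1 cm conceals about 8 μM. Yields should therefore rest on electron paramagnetic resonance (EPR).

First, generate semiquinone by anaerobic titration with dithionite, stopping when the 377 nm peak is highest.

Second, combine it with the partner at working concentrations, adding no more reductant. Compare the result with the sum of the individual spectra, corrected for dilution, and follow the change by stopped flow. A fast decrease without partner reduction points to binding, provided EPR excludes radical loss.

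Third, freeze semiquinone standards covering the expected range, such as 5–80 μM. Acquire their EPR spectra at identical, nonsaturating settings and plot double integral against concentration. This assumes one radical per protein, so incomplete conversion requires an independent spin standard.

Fourth, make the decisive measurement by quantifying matched frozen endpoints with and without partner. Measure resting protein for background. Anionic semiquinones are about 13–15 G wide, and much narrower signals should not be counted as product.

Fifth, check the balance using the hydroquinone–NAD⁺ charge-transfer band near 650 nm. If all the protein initially forms this complex and each decay gives two semiquinones, radical concentration equals 2 × fractional decay × protein concentration. Other electron acceptors alter this relation.

Report the EPR yields, and invoke optical masking only where the controls support it. Endpoints supply no rates. The evidence is confined to one protein pair, flavin shielding remains a proposed cause, and binding may not explain the whole cancellation. Where mixed and summed spectra agree for the relevant redox states, conventional fitting is sound.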